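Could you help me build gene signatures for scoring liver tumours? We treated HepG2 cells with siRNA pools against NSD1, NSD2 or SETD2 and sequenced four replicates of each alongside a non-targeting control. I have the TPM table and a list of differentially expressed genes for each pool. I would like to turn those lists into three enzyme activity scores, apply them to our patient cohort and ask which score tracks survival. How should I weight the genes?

Hold back the NSD1 score until you have shown that your cells had NSD1 to lose. Its mRNA is nearly absent from HepG2, at about 1% of TBP or less, so that list probably consists of off-target effects and noise. It could still track survival, through proliferation genes for example, and you would credit the wrong cause.

1. In your controls, divide each enzyme's TPM by the protein-coding total and multiply by 1,000,000. Compare with TBP, treating values below roughly 1 part per million as suspect. Repeat in an independent HepG2 dataset.
2. Test the stock you transfected by RT-qPCR and western blot beside an expressing line. Published NSD1 phenotypes in HepG2 cannot vouch for your cells.
3. Keep the NSD1 list if a correctly sized band disappears on knockdown. If NSD1 is undetectable, derive its signature in a line that expresses it.

Weight genes only for enzymes that fell from a measurable baseline, and confirm key genes with independent siRNAs. Even a sound NSD2 signature from these cells may not transfer to tumours expressing both enzymes.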